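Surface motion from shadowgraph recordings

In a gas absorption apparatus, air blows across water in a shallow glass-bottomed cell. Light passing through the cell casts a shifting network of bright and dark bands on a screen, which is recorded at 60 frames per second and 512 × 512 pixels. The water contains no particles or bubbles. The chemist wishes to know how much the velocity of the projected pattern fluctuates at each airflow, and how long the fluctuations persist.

The pattern can be followed with a Kanade-Lucas-Tomasi tracker, provided its window is made very large. A small window seems the natural choice for a deforming image, but projected ripples resemble one another and continually change shape. Even the default 31 × 31 patch can match the wrong band, and coarse pyramid levels put distant wrong bands within reach. The resulting jumps inflate velocity variance and kurtosis and weaken temporal correlations.

1. Set the window to about 129 × 129 pixels and use one pyramid level. This is the decisive step, since each match then rests on many bands and the search stays nearby. Expect slower computation.

2. Allow a forward-backward error of about 8 pixels. This error measures how far a point lands from its origin when tracked forward and back again. The 0.25-pixel limit suited to solids can eliminate most ripple tracks. In MATLAB, use `vision.PointTracker('BlockSize',[129 129],'NumPyramidLevels',1,'MaxBidirectionalError',8)`.

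3. Detect minimum-eigenvalue features in the middle frame of each interval, and follow them 32 frames in each direction to capture more short-lived features. Repeat from many frames.

4. Calculate v(t) = x(t+1) − x(t), and subtract the mean over all trajectories at that airflow. Removing each trajectory's own mean introduces artificial anticorrelation at long lags. Compute the variance and autocorrelation from the residuals.

5. Check the settings, which rest on qualitative tuning with little water footage. Run a short clip with windows of 31, 65 and 129 pixels, overlay the tracks, look for isolated velocity spikes and record the surviving fraction. Adopt a smaller window only if jumps remain equally rare, and add a level only if real motion outruns the tracker. Success on a rigidly shifted synthetic texture does not establish accuracy on ripples.

Report the result as pattern motion, which may differ from the water's velocity. Large windows smooth away fine motion, overlapping windows are statistically dependent, and retaining only successful tracks tends to understate variance and kurtosis.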